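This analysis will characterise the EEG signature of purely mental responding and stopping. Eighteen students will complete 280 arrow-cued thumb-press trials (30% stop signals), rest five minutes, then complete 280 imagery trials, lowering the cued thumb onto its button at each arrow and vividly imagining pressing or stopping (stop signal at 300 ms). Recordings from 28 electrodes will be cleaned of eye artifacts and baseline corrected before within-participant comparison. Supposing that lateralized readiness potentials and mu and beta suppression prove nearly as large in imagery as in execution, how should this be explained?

I start with what these signals respond to. The lateralized readiness potential reflects preparing and producing a movement with one hand rather than the other. Mu and beta suppression accompany movement, touch and proprioceptive feedback, as well as imagery. Neither tells me whether a button actually closed.

In the imagery block, participants lower the cued thumb onto its button at each arrow. That is a real movement, on the cued side and time-locked to the cue, followed by touch. If they imagined nothing at all, I would still expect a lateralized potential and substantial mu and beta suppression. These signals depend only modestly on force, so lowering a thumb could give most of the response seen with pressing. Eye-artifact removal and baseline correction would leave it intact, because it is real cortical activity arising after the cue.

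I also wonder about unintended muscle contractions during imagery. They could contribute, but should be small beside an instructed movement on every trial, and rejecting trials with recorded presses would remove neither. Stopping is affected too, since a signal at 300 ms arrives around the time the thumb is being readied or lowered and may provoke real motor inhibition.

I would therefore explain the near-equal amplitudes chiefly by both conditions containing actual thumb movement. Imagery may add something, but this design cannot isolate it or establish a purely mental signature. I would have both thumbs rest motionless on the buttons throughout, record thumb EMG bilaterally and reject imagery trials with activity. A block of lowering without imagery would show how much the movement alone produces. With the thumbs still, I would expect clearly smaller imagery effects, especially in the readiness potential. Any data already collected should be described as minimal movement plus imagery.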